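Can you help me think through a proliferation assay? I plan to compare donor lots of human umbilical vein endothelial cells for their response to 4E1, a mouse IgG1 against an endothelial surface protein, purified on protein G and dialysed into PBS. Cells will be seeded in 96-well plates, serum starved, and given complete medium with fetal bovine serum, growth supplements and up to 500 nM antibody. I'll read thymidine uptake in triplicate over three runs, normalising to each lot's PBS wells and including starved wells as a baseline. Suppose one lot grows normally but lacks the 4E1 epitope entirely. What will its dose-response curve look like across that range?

Let's start with what we add at the top dose. IgG weighs about 150 kDa, so 500 nM is 75 µg/mL. Medium with 10% serum already holds roughly 4 mg/mL of protein, so we add only about 2%. Without its epitope, the antibody has no obvious way to deplete growth factors or affect thymidine uptake. Could its Fc do something? Resting umbilical vein cells carry little activating Fc receptor, and monomeric mouse IgG1 binds human receptors weakly, so that is unlikely to matter.

Next we consider what comes along with it. Dialysis removes elution buffer and any azide, leaving PBS. A 1 mg/mL stock would make up 7.5% of the top well, which only slightly dilutes a rich medium, and that cancels if we match the PBS volume throughout. Endotoxin would survive dialysis, and these cells do respond to it. At an illustrative 1 EU/mg, though, we deliver 0.075 EU/mL, or roughly 0.01 ng/mL, whereas an appreciable change in proliferation would generally take nanograms per millilitre or more. We would need a preparation at least a hundred times dirtier, and nothing here suggests that.

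So we expect a flat curve at about 100% of that lot's PBS wells, all the way to 500 nM, with no meaningful IC50. Since the lot grows normally, its uptake should stay well above the starved baseline at every dose.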